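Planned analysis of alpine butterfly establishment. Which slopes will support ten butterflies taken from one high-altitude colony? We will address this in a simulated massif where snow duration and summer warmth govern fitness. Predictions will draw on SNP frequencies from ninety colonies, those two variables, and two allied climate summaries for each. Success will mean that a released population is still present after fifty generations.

Each variable will get its own latent factor mixed model, because jointly fitting drivers and correlated proxies makes genomic offset a poorer predictor in complex simulated landscapes, at times poorer than environmental distance alone. We will combine the six coefficient columns into B and score slopes as dᵀBᵀBd/L, with L the SNP count and d the colony-to-slope differences in the fitted units. Whether this helps with field samples or without the drivers is an open question. Both drivers are included here, so we will use separate fits and rank low-offset slopes highest.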